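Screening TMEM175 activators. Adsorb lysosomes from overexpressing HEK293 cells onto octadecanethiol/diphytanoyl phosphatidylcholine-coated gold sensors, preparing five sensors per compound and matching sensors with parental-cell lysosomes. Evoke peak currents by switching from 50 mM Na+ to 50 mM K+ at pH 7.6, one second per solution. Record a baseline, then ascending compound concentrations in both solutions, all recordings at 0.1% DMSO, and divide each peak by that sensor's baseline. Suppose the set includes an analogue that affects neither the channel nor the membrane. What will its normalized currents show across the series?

Each normalized value compares a later recording with the first recording on the same sensor. Lysosome loading, channel abundance and capacitive coupling therefore cancel, provided they stay constant. What matters is whether anything besides the compound differs between numerator and denominator.

DMSO is one candidate, since it can alter membrane capacitance and conductance, and a solvent mismatch during rapid exchange can produce its own transient. Here, however, it is at 0.1% in the baseline and at every concentration, in both the Na+ and K+ solutions. There is no solvent step during the exchange and no rising solvent dose across the series. Any small, steady effect is already in the baseline.

The Na+/K+ switch also produces a background current through ion interactions with the membrane surface. Being additive, this is not removed by division. If it made up a fifth of the baseline peak, for example, a true doubling of channel current would read as 1.8. That matters when sizing a real activator's effect, and the parental sensors help estimate it. For an inert analogue, both components are unchanged and their sum still divides to one.

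Elapsed time is the remaining difference, because higher concentrations always come later. Lysosome loss or channel rundown could imitate weak inhibition. Adsorbed membranes on these sensors usually tolerate many exchanges, however, and one-second pulses followed by re-equilibration in Na+ should leave little accumulated K+. Drift would need to reach tens of percent to resemble a convincing drug effect, which is unlikely over a short series. Repeated vehicle recordings would show its size.

The analogue should give normalized currents close to 1.0 at every concentration, with scatter or drift of roughly 10% and no compound-dependent trend. Parental sensors should also stay near 1.0, with noisier ratios because their peaks are smaller.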